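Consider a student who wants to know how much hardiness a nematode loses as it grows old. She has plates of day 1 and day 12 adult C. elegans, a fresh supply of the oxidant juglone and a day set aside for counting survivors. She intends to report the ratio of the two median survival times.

Locate the age of greatest resistance before choosing a baseline. Assay days 1, 3, 5, 8 and 12 together, then measure decline from the best survivors. On acute juglone, day 3 may lead while day 1 trails even day 12, so her ratio could imply that aging is protective. Higher uptake in young adults is possible but untested, and defenses may truly strengthen early on. Repeat the series with paraquat and heat to see whether the ranking generalizes. Findings vary among laboratories, so confirm the shape in your own pilot.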